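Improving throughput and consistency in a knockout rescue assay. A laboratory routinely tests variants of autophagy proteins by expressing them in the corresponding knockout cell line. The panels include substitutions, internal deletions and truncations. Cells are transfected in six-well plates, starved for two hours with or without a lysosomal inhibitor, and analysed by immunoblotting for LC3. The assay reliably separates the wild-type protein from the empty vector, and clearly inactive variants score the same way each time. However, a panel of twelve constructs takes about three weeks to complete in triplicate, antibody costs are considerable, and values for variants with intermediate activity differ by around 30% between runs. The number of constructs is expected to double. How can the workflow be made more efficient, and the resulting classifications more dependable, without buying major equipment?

The best change is to move the primary screen to a 96-well flow cytometry assay, assuming access to a cytometer, and reserve immunoblots for confirmation. Much of the scatter probably comes from transfection differences, which affect partially active variants most.

Introduce a ratiometric reporter such as GFP-LC3-RFP into each knockout line once. Its GFP/RFP ratio falls with autophagic flux, so no antibodies are needed. Express variants with a linked blue or far-red marker and analyse the same low expression window throughout, because overexpression can conceal partial defects. If transfection remains variable, use lentiviral pools made at a multiplicity of infection below 0.3.

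Compare fed and starved cells, piloting two, four and six hours, since reporter degradation takes longer than lipidation. Include wild type, empty vector, a known intermediate variant and a bafilomycin control on every plate. Scale results between empty vector and wild type, and replicate on three separate days. Validate against the existing twelve constructs, fix the class boundaries beforehand, and call variants unresolved when their confidence intervals cross one.

Blot inactive and borderline variants for expression and LC3 lipidation, which distinguishes unstable proteins from defective ones. Without a cytometer, use stable pools in 24-well plates and screen only the starved-plus-inhibitor condition, with total-protein normalisation and a shared reference lysate on each gel.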